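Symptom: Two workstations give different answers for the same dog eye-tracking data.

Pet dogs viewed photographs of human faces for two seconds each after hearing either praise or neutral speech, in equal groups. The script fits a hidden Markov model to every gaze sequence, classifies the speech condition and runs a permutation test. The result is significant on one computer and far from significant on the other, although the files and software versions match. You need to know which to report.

The likely cause is that the runs initialized their models with different random seeds. Permutations reuse the fitted models, so neither p-value captures this variation.

To confirm it, set the same seed on both machines. Then preselect ten or more seeds and redo the fitting, cross-validation and roughly 2,000 dog-level label shuffles for each. Check that shuffled accuracy stays around 50%, and hunt for leakage if it is far higher. Present every seed's accuracy, baseline and p-value, never just the best. If only some reach significance, state that the finding is fragile.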